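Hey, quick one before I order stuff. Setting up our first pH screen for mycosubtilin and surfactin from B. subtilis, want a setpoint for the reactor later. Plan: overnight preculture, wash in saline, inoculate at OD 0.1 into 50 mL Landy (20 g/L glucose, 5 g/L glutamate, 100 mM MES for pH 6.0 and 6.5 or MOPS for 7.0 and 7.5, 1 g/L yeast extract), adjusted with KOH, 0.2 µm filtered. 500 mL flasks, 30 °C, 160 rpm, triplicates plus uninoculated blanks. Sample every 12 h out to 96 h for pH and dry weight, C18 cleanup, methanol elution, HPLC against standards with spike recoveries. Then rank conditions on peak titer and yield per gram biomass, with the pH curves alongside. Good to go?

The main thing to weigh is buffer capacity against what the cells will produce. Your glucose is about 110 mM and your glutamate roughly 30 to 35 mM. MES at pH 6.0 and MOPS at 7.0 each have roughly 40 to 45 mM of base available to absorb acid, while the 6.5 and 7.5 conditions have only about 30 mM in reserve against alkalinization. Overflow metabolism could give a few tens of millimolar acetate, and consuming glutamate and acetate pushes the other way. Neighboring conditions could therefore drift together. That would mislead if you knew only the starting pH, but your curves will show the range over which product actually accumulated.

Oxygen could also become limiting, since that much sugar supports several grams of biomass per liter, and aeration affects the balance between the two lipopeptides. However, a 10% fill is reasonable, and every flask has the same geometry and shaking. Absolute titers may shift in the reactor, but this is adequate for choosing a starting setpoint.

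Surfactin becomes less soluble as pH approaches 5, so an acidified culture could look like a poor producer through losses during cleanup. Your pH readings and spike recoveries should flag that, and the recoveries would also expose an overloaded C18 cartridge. What else separates the low-pH flasks from the high ones? Only 6.0 and 6.5 get MES, so the ranking reflects pH only if MES and MOPS treat production alike. Nothing in their pKa values predicts this, but a small amount of experimental data suggests that MES can suppress both mycosubtilin and surfactin severalfold, for reasons that remain unclear.

The effect occurs with B. subtilis in Landy medium at 100 mM MES and a starting pH of 6.5, which is exactly one of your conditions. It may not hold for every strain, but lower MES concentrations are not known to be safe, and blending the buffers would risk suppressing every flask. Cultures started at 6.5 in MOPS alone can produce well, with more mycosubtilin than at 7.0. A reactor with automatic titration needs neither buffer, so you could end up rejecting a good setpoint because of an ingredient that the reactor will never contain.

I would therefore run all four conditions in 100 mM MOPS, or 20.9 g/L of the free acid, with no MES. Its capacity is only about 13 mM per pH unit at 6.0, against 55 at 7.0, so judge the lowest condition by the pH you actually record. Keep your sampling through 96 hours.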